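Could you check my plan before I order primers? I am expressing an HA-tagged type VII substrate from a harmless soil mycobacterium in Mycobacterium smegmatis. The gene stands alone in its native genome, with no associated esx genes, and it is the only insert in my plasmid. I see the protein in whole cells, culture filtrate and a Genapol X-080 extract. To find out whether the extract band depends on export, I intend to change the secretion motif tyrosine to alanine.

Go ahead with the substitution. Motif mutants can vanish from the medium yet stay detergent-extractable, so deleting the upstream esx pair is the first choice when a substrate has one. Your gene has no such pair, which makes the motif mutant a reasonable control.

Blot whole cells, filtrate, extract and extracted pellet from both strains, probing for HA, a lysis marker and a native surface protein. Accept the mutant if the protein is clearly present in cells but missing from both filtrate and extract, with the markers behaving normally.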